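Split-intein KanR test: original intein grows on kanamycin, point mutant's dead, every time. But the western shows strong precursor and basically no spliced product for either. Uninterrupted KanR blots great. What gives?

Most likely the original intein does splice, just very inefficiently. A little KanR enzyme can keep a cell alive, so the plate can distinguish 1% splicing from none while the western sees neither. Assuming your mutation is catalytic, the dead mutant is good evidence that growth requires splicing.

I'd consider these causes, in order:

1. Splicing is slow at this junction. Inteins are sensitive to their flanking residues, especially the first few of the C-extein. Restore the native ones if KanR tolerates them, move the split site, or try a fast intein such as gp41-1 or Cfa.

2. Most of the precursor is misfolded or lacks its partner. Blot soluble and pellet fractions, and check both halves. If they're insoluble, reduce induction and express at 18 to 25 °C. If one is scarce, raise its expression.

3. The blotted cells differ from the selected ones. A short, hard induction can pile up precursor, while overnight selection gives product time to accumulate. Blot the original grown in kanamycin under matching conditions.

4. The intein halves hold the KanR fragments together without splicing. This is mainly a concern if your mutation also disrupts folding or association. Test a second mutant with the terminal Asn and the +1 nucleophile changed to Ala. If that grows, move the split site.

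The quickest check is to spot serial dilutions of both strains and uninterrupted KanR on 0, 10, 25, 50, 100, 200 and 400 µg/mL kanamycin. Alongside, blot uninterrupted KanR lysate diluted 1:10, 1:100 and 1:1,000 into empty-vector lysate. If the original fails well before the intact control and the 1:100 band is barely visible, trace splicing explains your results. Cut away the precursor region, if the sizes allow, so you can expose longer.

If you need to see the product, enrich it from a larger culture using a tag on one extein, then blot for the other or identify the junction peptide by mass spectrometry.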